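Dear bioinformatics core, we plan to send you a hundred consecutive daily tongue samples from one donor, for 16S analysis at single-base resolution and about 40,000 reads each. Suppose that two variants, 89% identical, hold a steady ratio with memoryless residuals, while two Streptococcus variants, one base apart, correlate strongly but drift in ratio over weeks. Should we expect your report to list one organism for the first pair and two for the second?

Thank you for asking ahead. Both expectations read ancestry and location from the shape of a time course. Trajectories reflect everything acting on abundance, so unrelated sources can share one, and a mixture of related sources can give two.

Copies of 16S within a genome usually differ by around 1% or less. Your steady pair differs by 11%, so it is very likely two organisms, perhaps living side by side, and merging would conceal their association. Your drifting pair could well share cells, with several strains carrying the variants in unequal proportions. Splitting it could add an organism that isn't there.

Our report may therefore reverse both calls. Steadiness is insufficient to put variants in one cell, and drift is insufficient to put them in two. We will classify all four sequences and BLAST them against whole genomes of their taxa and close relatives. The first pair stays separate if each member matches its own taxon well and the other's genomes poorly. The second is merged, with a note about strains, if one genome has both exactly at separate loci. Otherwise we will count it both ways. A reference only shows that sharing is possible, so send donor isolates if that call is crucial.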